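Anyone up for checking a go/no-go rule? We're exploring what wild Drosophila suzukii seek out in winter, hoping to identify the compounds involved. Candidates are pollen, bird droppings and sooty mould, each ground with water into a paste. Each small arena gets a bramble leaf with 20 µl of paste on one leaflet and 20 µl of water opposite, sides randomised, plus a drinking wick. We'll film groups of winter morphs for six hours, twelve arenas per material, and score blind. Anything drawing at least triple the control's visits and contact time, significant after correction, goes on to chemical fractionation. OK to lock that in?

The water in each paste could attract thirsty flies, and a paste may stay damp longer than a bare droplet. The wick largely removes thirst as an explanation, though, and randomising sides deals with light and position. The bramble leaf contributes odours and surface microbes, but it does so on both sides.

Grinding makes the materials easy to dispense, but it also releases their contents. Pollen can spill sugars and amino acids, and broken mould releases cell contents along with the honeydew it grew on. A positive therefore shows a response to the paste, without establishing that wild flies seek the intact material. For an exploratory screen feeding into fractionation, I can accept that limit.

The paste also leaves a visible, textured deposit, yellow, pale or black, whereas water leaves almost nothing. That bothers me more. D. suzukii responds to colour and contrast, so a dark spot on a green leaflet could draw visits, and a rough patch could hold resting flies. Once the water dries, there is not even an equivalent object to contact. Both measures could triple without any compound being responsible. Twelve arenas and corrected statistics would only make that difference more convincing, and a scorer can see which side carries paste however the films are labelled.

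Could the three materials serve as controls for each other? Not cleanly, because they differ in appearance and chemistry together. And fractionation discards appearance and texture, so a physical preference could send months of work after activity that no fraction contains.

I would keep the screen but change the rule before locking it. Any material that passes should next face an inert paste, such as washed mineral powder approximately matched for colour, texture and moisture, in the same arenas. If it still clearly wins on visits and contact time, send it to fractionation. If the imitation does about as well, hold that material back, because the case for a chemical cue has not been made.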